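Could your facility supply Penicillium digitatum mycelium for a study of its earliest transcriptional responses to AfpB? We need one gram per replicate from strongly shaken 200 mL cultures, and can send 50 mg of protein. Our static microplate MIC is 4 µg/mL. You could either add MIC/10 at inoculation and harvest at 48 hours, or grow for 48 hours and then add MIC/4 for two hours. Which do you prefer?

Clients usually worry about running out of protein at this scale, but neither option uses more than 0.2 mg per flask, so you have plenty.

Your first option makes the entire harvest depend on a sensitivity figure from a different kind of culture. Such figures can shift greatly when growth conditions change, and if the inhibitor is present before any biomass exists, an underestimate of its strength can cost the whole sample.

That is what we would expect here. AfpB added with the conidia can prevent growth in strongly shaken flasks at about MIC/60, and removes some 95% of the yield at MIC/130. The cause hasn't been identified, and richer medium and a heavier inoculum don't prevent it. Although MIC/10 sounds the gentler treatment, we would probably have nothing to send you. We could search for a workable dose well below MIC/100, but two days of exposure wouldn't show early responses, and some genes induced by brief treatment are repressed by continuous treatment.

We recommend the second option. We will grow the cultures without protein for two days, add AfpB to 1 µg/mL, and keep shaking for two hours. Control flasks will receive the same volume of buffer. The mycelium should look unchanged while responding transcriptionally. We will then filter and freeze both sets together, and label them as acute exposures.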